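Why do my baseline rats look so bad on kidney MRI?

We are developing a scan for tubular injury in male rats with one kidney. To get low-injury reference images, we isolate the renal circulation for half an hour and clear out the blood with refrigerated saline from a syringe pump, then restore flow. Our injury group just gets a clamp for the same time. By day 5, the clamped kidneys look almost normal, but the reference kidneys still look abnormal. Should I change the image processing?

Best answer: The detail that stands out is the saline in your pump. Your reference kidneys may really be the more injured ones. Half an hour warm and full of blood is a mild insult, and necrosis largely resolves by day 5. After a cold saline flush, necrosis and poor function can still be present then.

Adjusting the temperature is unlikely to rescue this, since saline does similar harm at 4 and 15 °C. Load the pump with a preservation solution such as histidine-tryptophan-ketoglutarate (HTK), which causes less injury and does best at 4 °C. Take your normal images from shams, because HTK kidneys are not necessarily uninjured.

The evidence is thin and labs disagree, so verify this before touching the processing. Compare saline and HTK with identical pump settings, surgery and ischemia time. Keep the clamp-only group, and add one with vessel access and repair but no flush. Measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on days 3 and 5. If these agree with the scans, your MRI is seeing real damage.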